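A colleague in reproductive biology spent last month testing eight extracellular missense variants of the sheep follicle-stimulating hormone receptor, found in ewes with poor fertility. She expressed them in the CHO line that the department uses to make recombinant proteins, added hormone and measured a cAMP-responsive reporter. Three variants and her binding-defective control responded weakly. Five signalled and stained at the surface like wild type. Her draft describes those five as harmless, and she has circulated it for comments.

Retest the five in a granulosa-derived line and an unrelated non-production line before calling any of them normal. Cells used to manufacture protein may fold a marginal receptor that ovarian cells cannot, so both signalling and surface staining can look sound despite a real defect. Her binding control offers no reassurance, since a receptor that cannot bind hormone fails in any cell.

Begin the repeat by marking variants at cysteines, buried residues or glycosylation sites, as these could disturb folding. Carry all five forward regardless.

Give each host wild type, empty vector, known benign variants and the binding-defective control. Add a mild folding or glycosylation mutant if one exists. Should that mutant look normal, the host is unsuitable for declaring others normal.

Next, confirm that wild type raises the signal clearly over empty vector. Choose a DNA dose below saturation, starve the cells of serum and include wells without hormone. Use the same constructs, reporter and timing throughout, and measure surface receptor in every host.

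Correct the readings for transfection efficiency and express activity, separately for each host, as (variant − empty vector)/(wild type − empty vector). Draw the thresholds from that host's own benign and damaging controls.

A variant is functionally normal only if both new hosts pass it. If both fail it, it is damaging despite the CHO result. Describe other outcomes as host-dependent or indeterminate, and follow them up by comparing the fraction of receptor at the surface and the maturity of its glycans.

The draft should acknowledge that this concern rests on limited evidence from a different receptor and production line, and that better folding is only a proposed cause. Including CHO cells in the matched repeat will test it directly. They remain useful for making protein and detecting strong binding defects.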